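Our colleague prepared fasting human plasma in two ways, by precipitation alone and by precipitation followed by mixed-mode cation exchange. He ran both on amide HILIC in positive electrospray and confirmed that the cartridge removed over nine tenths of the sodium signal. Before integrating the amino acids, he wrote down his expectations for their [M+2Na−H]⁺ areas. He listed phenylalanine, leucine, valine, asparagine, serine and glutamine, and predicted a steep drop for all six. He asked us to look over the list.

Sodium from plasma elutes as a broad band that both creates adducts and suppresses ionization, almost completely at its apex. His list accounts only for the first effect. Adduct area scales roughly as recovery × ionization efficiency × adduct fraction, so it can rise when efficiency improves by more than the fraction falls. The remaining sodium can still be ample for forming adducts.

He should plot the sodium formate cluster at m/z 226.95 and place each amino acid against it. If asparagine, serine and glutamine follow the band, as is likely, their predictions should become increases. Decreases remain reasonable for phenylalanine and leucine, which are early and less polar and may resist suppression better. Valine could stay level.

The evidence is narrow and cannot distinguish polarity from retention, so he should test the revised list. He needs absolute areas, with adducts and protonated ions kept separate, because their ratio can fall while both grow. To examine the cause, he can infuse labelled analytes after the column and compare 100 × (extract signal / solvent blank signal) − 100 between preparations at each retention time.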